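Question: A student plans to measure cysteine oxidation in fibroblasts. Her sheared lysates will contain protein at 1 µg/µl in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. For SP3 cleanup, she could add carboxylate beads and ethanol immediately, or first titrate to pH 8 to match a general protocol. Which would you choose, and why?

Model answer: The choice involves predicting binding across a change of solvent and protein structure. Forces that dominate before such a change need not dominate afterwards.

Native solubility and repulsion between negative beads and SDS-coated protein suggest poor capture, making the standard protocol seem safer. However, ethanol probably aggregates denatured protein onto the beads while concentrated MES screens charge. The pessimistic forecast would cost extra handling and the acidity that restrains thiol oxidation.

She should proceed immediately. As an empirical matter, capture from this buffer is roughly 90% or better, even for albumin, and the N-ethylmaleimide is compatible. She should mix 200 µl of lysate with 40 µl of beads at 50 µg/µl, add 400 µl of absolute ethanol, shake for five minutes, and check the supernatant by gel. No titration is needed.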